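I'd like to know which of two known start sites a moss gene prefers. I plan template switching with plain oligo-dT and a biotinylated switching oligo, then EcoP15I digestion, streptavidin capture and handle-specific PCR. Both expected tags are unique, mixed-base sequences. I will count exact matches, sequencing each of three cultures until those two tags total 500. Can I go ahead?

Any reactive preparation can add forms that the sample never held. Acetone precipitation from basic buffer gives histones false variant peaks, probably through attached acetone derivatives. Your plain primer can likewise yield byproducts containing its own sequence, possibly through switching at its free end. They consume reads, which is why broad surveys benefit from 5′ biotin-TEG on both oligos.

To mislead you, however, they would have to count as one of your two tags or leave you with too few. Primer sequence matches neither tag, and you are sequencing to a fixed number of genuine matches. Byproducts may well form, but they enter neither side of your ratio. Go ahead with the plain primer, collect 500 matches per culture, and report each site's share across the three cultures.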